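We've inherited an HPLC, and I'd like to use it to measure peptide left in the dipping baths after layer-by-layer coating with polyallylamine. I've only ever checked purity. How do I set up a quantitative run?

Use your purity method with a calibration curve, and check that polyallylamine carried into the baths doesn't hide any peptide.

1. Flush the system, check for steady pressure and run the lamp test.
2. Start with a 150 × 4.6 mm C18 and guard at 1 mL/min and 30 °C, running 5 to 60% acetonitrile over 20 minutes with 0.1% TFA throughout. Inject 20 µL and detect at 214 nm.
3. Make six standards in bath buffer, from about 2 to 120% of the starting concentration, correcting for net peptide content. Use low-binding tubes.
4. Inject one six times, aiming for an area RSD below 2%. Then fit area against concentration, checking that standards read back within 5 to 10%.
5. Acidify samples and standards alike to about pH 2 to loosen complexes, then centrifuge. Spinning first can remove polymer-bound peptide.
6. Spike a used bath with known peptide. If recovery falls outside 90 to 110%, try adding 0.5 M salt, or use standard addition.
7. Run a blank after the top standard and a check standard every ten samples. Polyallylamine sticks to silica, so change the guard if peaks drift.

Save some bath before dipping, track volumes, assay the rinses and run a bath without substrate for wall losses. If depletion is only a few percent, dissolve the film and measure its peptide directly.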